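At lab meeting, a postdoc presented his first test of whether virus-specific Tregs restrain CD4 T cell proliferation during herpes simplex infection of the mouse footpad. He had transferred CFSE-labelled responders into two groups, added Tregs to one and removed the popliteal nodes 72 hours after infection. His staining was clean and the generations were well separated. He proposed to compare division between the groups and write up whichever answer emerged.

The staining is sound, but the sampling cannot support a conclusion. By 72 hours, the most divided control cells may already have moved on, whereas Tregs appear to keep such cells in the node. His comparison could thus make suppressive Tregs look inactive or even stimulatory.

He should repeat it with harvests on days 3, 4 and 5 and at least three to five mice in each group each day. A pilot without Tregs should confirm that these dates run from early division through splenic arrival to shrinking node counts. Every harvest should yield absolute responder numbers, with Tregs excluded, and CFSE profiles from popliteal node, spleen, footpad and a remote node.

He can argue for restrained proliferation if dilution and counts across sites are lower while Annexin V and viability are unchanged. CXCR3 staining will help assess whether poor homing contributes in the footpad. If divided cells instead pile up in the node and are scarce elsewhere, retention is likely. That explanation rests on indirect evidence from one infection model, and he can probe it by blocking egress with FTY720 in both groups.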